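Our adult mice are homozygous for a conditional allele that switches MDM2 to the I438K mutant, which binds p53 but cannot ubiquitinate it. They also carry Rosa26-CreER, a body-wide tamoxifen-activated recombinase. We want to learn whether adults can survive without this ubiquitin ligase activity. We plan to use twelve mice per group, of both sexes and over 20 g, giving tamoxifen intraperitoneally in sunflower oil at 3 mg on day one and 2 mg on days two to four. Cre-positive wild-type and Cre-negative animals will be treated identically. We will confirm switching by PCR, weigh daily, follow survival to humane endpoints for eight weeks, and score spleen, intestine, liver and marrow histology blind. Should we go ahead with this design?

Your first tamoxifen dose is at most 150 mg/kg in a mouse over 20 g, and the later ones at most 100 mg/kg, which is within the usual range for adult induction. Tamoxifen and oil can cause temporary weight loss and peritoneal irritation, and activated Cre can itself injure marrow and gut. Do your controls cover those injuries? They show what happens when p53 turnover is normal, but only the mutants face irritation while p53 is building up. Harm that needs both would leave every control healthy and look exactly like a lethal genotype. Separating the two means varying the procedure within mutants.

Which part to vary is suggested by experimental results, information that the design alone would not supply. With this allele, tamoxifen in oil tends to injure the intestine severely when injected into the abdomen, while the same amount under the skin can switch cells comparably and leave mice well. The supporting numbers are small, and whether oil, local drug exposure or absorption rate is responsible remains unsettled.

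Go ahead only after amending the protocol to give your four doses subcutaneously. Start with a handful of mutants and controls, following weight and intestinal histology through day ten. Measure tissue recombination both early and at eight weeks, since unswitched cells could sustain survivors. I would then be fairly comfortable interpreting either outcome.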